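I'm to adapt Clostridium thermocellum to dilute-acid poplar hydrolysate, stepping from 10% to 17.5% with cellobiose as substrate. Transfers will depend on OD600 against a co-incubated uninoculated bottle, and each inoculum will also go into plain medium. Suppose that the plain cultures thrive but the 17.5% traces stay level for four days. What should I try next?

A dead inoculum is everyone's first guess, but thriving plain cultures would exclude it. I should ask instead what else contributes to my reading, because a background that drifts in the signal's channel gets mistaken for the signal. In mouse inner ears stored for weeks in dibenzyl ether, one pigmented tissue develops a glow, for unknown reasons, that imitates antibody staining.

My background is the brown liquor, and its drift would be downward. I could discard the very cells that are adapting.

Both wild-type and tolerant strains can lighten this hydrolysate enough to give negative readings, so level doesn't establish no growth. Before lowering the dose, I'll repeat the step, reading every sample and its own supernatant against water at equal dilution, from inoculation onward. A growing difference should reveal multiplication, which I'll verify by counting. Until then, I'll keep the bottles and record "growth unresolved".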